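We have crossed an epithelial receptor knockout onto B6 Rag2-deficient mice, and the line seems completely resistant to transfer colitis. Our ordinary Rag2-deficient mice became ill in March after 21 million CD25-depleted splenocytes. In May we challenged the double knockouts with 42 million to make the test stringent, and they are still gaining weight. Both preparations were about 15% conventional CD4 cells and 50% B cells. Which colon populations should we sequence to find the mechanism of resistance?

Your double knockouts received about 6.3 million conventional CD4 cells, while the controls received about 3.2 million. That difference alone could explain their health. Given B cells and leftover CD25−Foxp3+ cells, the larger pool can regenerate Tregs and protect ordinary Rag2-deficient mice. Your 21 million B cells are ample, so sequencing now could attribute a dose effect to the receptor.

First repeat the transfer with both genotypes at both doses, using littermates and one suspension. Stain it for CD4, CD25, Foxp3 and B220, and multiply each fraction by the viable count. Including both doses matters because the reversal has been little tested across facilities.

Measure Foxp3+ cells among blood CD4 cells at two and four weeks, and score colons at four weeks. Histology must decide, since weight gain and a reassuring Treg frequency can coexist with severe colitis.

Bank epithelial and lamina propria cells at necropsy. If the knockouts resist the lower dose while their littermates develop colitis, sequence those groups, starting with epithelium. If health follows dose in both genotypes, you have no evidence of resistance.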